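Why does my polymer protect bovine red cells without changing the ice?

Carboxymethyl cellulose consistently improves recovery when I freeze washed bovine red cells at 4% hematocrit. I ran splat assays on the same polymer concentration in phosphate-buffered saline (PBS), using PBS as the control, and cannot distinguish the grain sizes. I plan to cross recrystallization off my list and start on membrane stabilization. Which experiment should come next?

Best answer: Your freezing tubes contain 4% red cells, while your splat samples contain none. An additive that looks inactive in buffer can still inhibit recrystallization with cells present, so your next experiment should test that complete mixture.

1. Make four samples: PBS, polymer in PBS, washed cells in PBS, and polymer plus washed cells. You need the cells-only sample to distinguish a joint effect from cells getting in the way of the ice.
2. Keep the polymer at its protective dose and give both cell samples the same hematocrit. Your working 4% matters most, but bracket it with, say, 2% and 8%.
3. Release 6 μL from roughly 1.5 m onto a slide chilled to −78 °C, then hold it at −8 °C for 20 minutes.
4. Photograph under polarized light and take G as the average size of the ten biggest crystals per field. Do at least three independent replicates.
5. Work out A = G(polymer + cells)/G(cells) and B = G(polymer)/G(PBS). Inhibition depends on cells if A is clearly below both one and B. For a formal test, use the polymer-by-cell interaction in a two-way analysis of variance on log G.
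6. Cross-check all four samples with sucrose added to 60% by weight. Freeze 6 μL quickly between slides and photograph every two minutes for 50 minutes at −8 °C, watching for slower growth in the combination.

If only the combination works, report inhibition in the presence of cells that may contribute to recovery. Smaller grains would not prove causation, especially if they appear only above your working hematocrit. A polymer-plus-lysate sample would help show whether released cell contents are responsible.

Support for this effect is limited to one polymer and one cell type, so yours may behave differently. If the combination also does nothing at 4%, you have a much better reason to turn to membranes.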